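Fluorescence anisotropy is meant to quantify a protein by how much it slows a glowing probe's tumbling. However, DNA and RNA in cell extracts also raise the reading, probably by thickening the liquid, and so imitate the protein.

In brain imaging, accuracy scores rank methods of blurring away noise. If the score penalises blur, a method that respects anatomical boundaries can win merely because it blurs less. Both measures reward something besides their advertised subject.

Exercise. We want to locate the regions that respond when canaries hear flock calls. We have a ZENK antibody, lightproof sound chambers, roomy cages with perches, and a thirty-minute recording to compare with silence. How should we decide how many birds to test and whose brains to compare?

Solution. A stimulus may alter behaviour, and behaviour that feeds the readout gets credited to sensation. Like nucleic acid or reduced blur, movement raises the score: it induces ZENK around the song nuclei, which could falsely enlarge the auditory map. Half or more of zebra finches can hop during playback even in darkness, so suspect canaries too.

Pilot under infrared video. If a fraction p stay awake, silent and still, test n/p to retain n. Count movements blind during the session and the hour before. Set one cutoff for both groups from resting controls before seeing sections, then compare still listeners with still controls, analysing movers separately.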